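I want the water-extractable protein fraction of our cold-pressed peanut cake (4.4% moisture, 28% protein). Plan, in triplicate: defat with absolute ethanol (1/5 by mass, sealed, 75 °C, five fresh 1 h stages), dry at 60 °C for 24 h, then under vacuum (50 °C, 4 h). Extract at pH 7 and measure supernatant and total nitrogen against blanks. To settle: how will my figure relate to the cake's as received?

The question is whether five hours in hot ethanol makes the protein insoluble. Aqueous ethanol can do that, but unfolding depends strongly on water. Here 100 g of cake brings 4.4 g of water into 500 g of ethanol, under 1%, and later stages are drier still. Peanut's main storage globulins need roughly 85 to 105 °C to unfold in water, and more when dry, so little damage is expected from either defatting or drying. Removing oil raises the protein percentage, but that cancels in the ratio of supernatant to total nitrogen. The extractable share of protein should therefore be close to that of the cake as received, perhaps slightly lower.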